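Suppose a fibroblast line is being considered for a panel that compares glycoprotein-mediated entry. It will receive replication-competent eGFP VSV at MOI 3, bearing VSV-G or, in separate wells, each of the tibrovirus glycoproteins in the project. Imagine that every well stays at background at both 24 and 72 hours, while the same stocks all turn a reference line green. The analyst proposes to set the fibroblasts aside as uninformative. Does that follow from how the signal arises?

A cell turns green when an active particle enters it and the core then expresses eGFP. For an active stock, we can therefore write roughly:

positive fraction = E(line, envelope) × C(line).

Here E is the chance of entry, and C is the chance of detectable expression after entry.

A zero with VSV-G alone cannot show that C is zero, because E changes with the envelope. That is why discarding lines on VSV-G alone is a mistake. SNB-75 resists VSV-G but is efficiently infected through Beatrice Hill virus G, which proves that its C is substantial.

Such a rescue requires one strong signal, and these fibroblasts would have none across the entire envelope set. The reference line excludes inactive stocks, and the 72-hour reading allows for delayed expression.

The equations are now satisfied either by a tiny C or by a tiny E for every envelope. The readings cannot separate these explanations, and under either one, nothing shows that the line can report entry.

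The analyst is right. Record the cause as unresolved and set the line aside.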